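Molecules often owe part of their grip to their surroundings, so a pared-down assay can sell an interaction short. I've been reading about two examples.

In one variant of antitrypsin, a fucose sugar promotes complex formation with elastase. Removing the sugar chain's terminal sialic acids to tidy the mass spectrum erases that advantage, though the fucose stays. It probably works by repositioning the very tips that were removed.

Then there's gephyrin, a synaptic scaffold. Its clean trimers won't stay with a shortened collybistin partner on a sizing column unless brain lipids are added, probably because a necessary self-contact is suppressed. Both times, the tidier preparation lacks something that helps binding.

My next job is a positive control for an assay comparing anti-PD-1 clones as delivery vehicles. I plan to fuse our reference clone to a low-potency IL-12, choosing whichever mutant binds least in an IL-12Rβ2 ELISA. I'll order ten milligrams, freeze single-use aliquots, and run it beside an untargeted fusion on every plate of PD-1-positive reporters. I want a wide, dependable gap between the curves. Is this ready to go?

My ELISA is a tidy preparation too, and could hide binding that needs the rest of the receptor. IL-12Rβ1 is my missing sialic acid or lipid, although the likeness is in the omission and not the mechanism. I would be selecting for damaged p35, while p40 probably goes on capturing cells. A mutant like that can be about as weak with targeting as without, so I'd have a freezer box of controls that make a working assay look broken.

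The order must wait until I have a mutant that has lost binding to intact cells. I'll include p40 mutants and titrate everything, tagged but untargeted, from 10 pM to 1 µM on cells with both chains, alongside wild type and receptor-negative controls. I'll take a poor binder that still signals at high doses, and confirm the EC50 gap with small batches of both fusions before scaling up.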